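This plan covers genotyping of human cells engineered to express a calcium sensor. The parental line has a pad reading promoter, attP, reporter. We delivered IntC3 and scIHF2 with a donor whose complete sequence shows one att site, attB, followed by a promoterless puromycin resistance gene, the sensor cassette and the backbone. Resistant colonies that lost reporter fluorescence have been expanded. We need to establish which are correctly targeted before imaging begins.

The donor's only recombination site is attB. When a plasmid also offers attL, IntC3 tends to join that site to the genomic attP, and primers designed for attB entry can miss the targeted clones. This plasmid offers no such choice, so we will use the ordinary attP × attB map.

1. We will open the donor at attB and write the locus as promoter, attR, resistance gene, sensor cassette, backbone, attL, reporter. The backbone is included because a single crossover inserts the whole circle.

2. We will test the upstream junction with primers in the pad promoter and resistance gene, and the downstream junction with primers in the backbone and reporter. Parental DNA will be the negative control.

3. We will subclone colonies with both bands, sequence the junctions and confirm the internal order by PCR. Resistance and loss of fluorescence alone do not prove targeting.

4. We will check copy number using a Southern fragment that reaches into the genomic flank.

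Clones with one intact insert will go forward to imaging.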